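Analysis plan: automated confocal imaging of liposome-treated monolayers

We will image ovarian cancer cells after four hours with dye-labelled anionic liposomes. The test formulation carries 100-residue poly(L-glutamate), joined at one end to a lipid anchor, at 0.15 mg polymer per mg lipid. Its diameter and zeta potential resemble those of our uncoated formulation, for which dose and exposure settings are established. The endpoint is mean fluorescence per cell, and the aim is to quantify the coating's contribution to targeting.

The natural first choice would be to reuse the established settings and test only for an increase. That could miss the main effect, because densely tethered poly(L-glutamate) can shield liposomes and cut association to about a tenth, even at similar charge. Images could look almost empty. We will therefore allow for change in either direction.

Every plate will contain untreated cells, uncoated liposomes at the standard dose, and test liposomes at 1, 3, 10 and 20 times that dose. With acquisition settings fixed, we will calculate (cell fluorescence − autofluorescence)/(dose × particle brightness). The primary estimate, r, is the test value divided by the uncoated value within the linear range. Later imaging will use about 1/r times the standard dose, provided the dose curve, viability and wash background support it.

If signal plateaus too low, we will adsorb the polymer over poly(L-arginine), which can give roughly ten times uncoated association. These expectations derive from a single ovarian line. Any substitute coating will receive its own comparison, since anchored hyaluronan, for example, can increase uptake in CD44-rich liver cancer cells.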